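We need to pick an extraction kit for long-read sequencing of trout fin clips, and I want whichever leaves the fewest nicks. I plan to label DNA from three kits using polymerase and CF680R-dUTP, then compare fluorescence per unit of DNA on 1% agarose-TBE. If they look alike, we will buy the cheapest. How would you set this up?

Most people would load the reactions directly, but that could make unequal kits look alike. Experience so far, though limited, is that CF680R-dUTP consistently contains fluorescent impurities, some migrating with genomic DNA. Even a crisp band doesn't prove labeling.

Clean every stopped reaction on a P30 spin column first. For each dye batch, run DNA with the usual dye but no polymerase, both unpurified and cleaned, beside your faintest sample. These lanes show the background and whether it was removed. Choose your kit once the cleaned control is negligible beside that sample.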